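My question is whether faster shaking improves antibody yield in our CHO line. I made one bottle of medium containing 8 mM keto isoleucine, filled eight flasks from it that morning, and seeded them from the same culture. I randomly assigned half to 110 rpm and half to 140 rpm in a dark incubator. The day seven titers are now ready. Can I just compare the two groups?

Yes, you can. Keto isoleucine complicates a comparison when the groups receive different amounts, because it can deplete riboflavin before seeding, even while thiamine holds steady despite forming adducts. In that design, you would measure riboflavin in each finished medium to avoid mistaking its loss for uptake or a direct effect. Your flasks were all filled from one bottle together, so any starting loss is shared. Treat each flask as a replicate, run Welch's t-test, and report the difference in mean titer with its confidence interval for this medium.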